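An old mouse's ear can emit nearly youthful sounds when many of the outer hair cells associated with those pitches are gone. Nobody is sure why. Perhaps the survivors suffice, or distant cells help. Either way, you can lose much of something while the signal that you use to track it barely moves.

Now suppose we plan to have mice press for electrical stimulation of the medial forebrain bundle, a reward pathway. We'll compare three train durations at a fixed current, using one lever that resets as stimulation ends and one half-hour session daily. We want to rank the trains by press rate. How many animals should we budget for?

Your power calculation assumes that the measurement moves with the thing you care about. With reward constantly on offer, it may already be at its limit. Think of pressing as the ear's emission and reinforcing strength as the cell count, though they share a pattern and no known mechanism. You could underestimate the difference and buy many mice just to measure their top speed.

With optogenetic dopamine stimulation, immediate re-arming can make 4, 8 and 16 pulses look alike, while a one-second lockout separates them. For electrodes, that's only grounds for suspicion, and even optogenetic labs disagree: three seconds can suppress mice, while rats can tolerate twenty. So pilot one second from train offset, bracketed by zero and three. Try five to ten presses per reward too, which can separate frequencies in rats but might collapse responding here. Then calculate your numbers from the variability on a schedule that avoids both ceiling and floor.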